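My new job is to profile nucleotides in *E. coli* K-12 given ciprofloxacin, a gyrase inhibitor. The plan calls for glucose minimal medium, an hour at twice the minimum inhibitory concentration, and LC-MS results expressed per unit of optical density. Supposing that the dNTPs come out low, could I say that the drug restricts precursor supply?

I'd be blocking a pathway near its end and measuring just upstream. Traffic normally queues behind an obstruction, so an apparent decrease should make me question how I'm counting.

Ciprofloxacin impedes replication without targeting ribonucleotide reductase. It also kills cells, and any that leak could add turbidity without nucleotides. I suspect this could hide a real increase and have me blaming synthesis.

My working expectation should be that unused dNTPs accumulate, perhaps chiefly the pyrimidines with this drug. Published patterns conflict, so I'll check all four, along with the four NTPs. I'll add earlier samples and a dose that only just slows replication, recording viability, intact cell counts and any filamentation. Summed NTPs can be my reference only if they follow intact cell number. Otherwise I'll use amounts per intact cell, corrected for cell volume if the cells have filamented, and I'll suggest restricted supply only if several marked decreases remain.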